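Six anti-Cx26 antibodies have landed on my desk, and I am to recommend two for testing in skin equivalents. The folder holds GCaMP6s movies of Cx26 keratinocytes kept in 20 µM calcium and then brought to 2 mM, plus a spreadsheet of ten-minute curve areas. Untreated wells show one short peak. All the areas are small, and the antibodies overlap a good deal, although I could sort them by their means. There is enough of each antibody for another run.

A ranking needs an untreated response large enough for inhibition to show, and that lone peak worries me. I would expect a broad second rise, cresting two or three minutes in, to carry most of the area. Preincubation at 20 µM can remove it, however well the channels open. The overlap may therefore reflect an insensitive assay, and sorting the means could amount to sorting noise.

Support for this effect is limited and its mechanism is untested, so I will check first. Fresh wells will get 15 minutes at 20, 60 or 90 µM, with or without 100 µM flufenamic acid, before the step to 2 mM. I will adopt the level that restores the second rise and distinguishes the blocked wells best.

Then I will rerun the antibodies as dilution series. For each well, I will divide baseline-subtracted fluorescence by its peak in a final 0.4 µM ionomycin treatment and integrate the ten minutes before that treatment. I will rank by 1 − (treated area / untreated area) at matched doses. Since area may track activity nonlinearly, dye uptake should confirm my two picks.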